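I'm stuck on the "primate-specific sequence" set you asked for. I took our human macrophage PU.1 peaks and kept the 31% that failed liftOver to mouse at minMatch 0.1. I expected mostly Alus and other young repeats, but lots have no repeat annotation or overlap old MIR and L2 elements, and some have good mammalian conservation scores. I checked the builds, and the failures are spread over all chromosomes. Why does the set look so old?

The set looks old because much of it probably is. Failing liftOver only means those chains give no usable mouse mapping, and I should have specified a second alignment and an outgroup check when I asked for primate-specific sequence. Only about 40% of the human genome aligns to mouse, so your 31% is unsurprising. There are four likely contributors:

1. Mouse has alignable sequence that the chains missed. Aligners anchor and filter matches differently, so each misses regions another finds. Lowering minMatch won't help because liftOver only uses existing chains.

2. Mouse lost the sequence. Rodents have deleted a lot of ancestral DNA, which would explain the MIRs and L2s, and the conservation scores can come from other mammals. These peaks should align to dog, cow or horse.

3. Mouse retains it, but it has diverged too far to align. These peaks should also align to outgroups, but with unaligned mouse sequence between the flanks.

4. The peak spans an alignment break. Look for "Split" or "Partially deleted" in the unmapped file, and retry those using the summit plus or minus 50 bp.

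First query the failures against an independently built multispecies alignment such as Ensembl EPO mammals, on matching assemblies. UCSC multiz is a poor second source because it derives from the same chains. Count a peak as alignable if any of it pairs with mouse bases, and check flanking gene order for some rescued peaks. Then lift the rest to dog and cow. Any convincing hit at the syntenic position means the sequence predates primates.

To rebuild the set, run summit windows from peaks that failed both mouse alignments against dog, cow, horse, rabbit and elephant, plus macaque and marmoset. Start at minMatch 0.5 and require reciprocal mapping. Label a peak ancestral if either chains or EPO place it in any non-primate, and candidate primate-specific if it maps to other primates but no outgroup. Keep human-only hits separate, and call marginal alignments or assembly gaps unresolved. The strongest cases have flanks that sit adjacent in the outgroups, showing an empty insertion site. If the results conflict, use halLiftover on the Zoonomia Cactus alignment.

The new set should be smaller and richer in Alus, primate L1s and ERV LTRs. Annotate repeats at the summit, since a peak can clip an irrelevant neighbouring element. Keep the ancestral group too, as old DNA can still carry a primate-specific PU.1 site.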